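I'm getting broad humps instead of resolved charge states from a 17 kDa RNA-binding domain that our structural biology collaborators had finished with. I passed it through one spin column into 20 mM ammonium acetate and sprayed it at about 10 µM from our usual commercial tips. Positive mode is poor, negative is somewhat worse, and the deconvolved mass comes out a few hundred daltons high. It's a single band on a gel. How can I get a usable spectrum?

Leftover salt is the likeliest cause of both the humps and the extra mass. One spin column rarely removes enough, and 20 mM ammonium acetate does little to suppress sodium adducts.

1. Exchange into 200 mM ammonium acetate through two fresh columns, or do five rounds in a 3 kDa centrifugal filter, which is better if there's glycerol. Spray at 5 to 10 µM in positive mode.
2. Use narrower tips if available and the lowest stable spray voltage. Raise the cone or collision voltage in 10 V steps. Peaks that sharpen and move to lower mass confirm adducts.
3. Run a little denatured, by LC-MS or after C4 tip cleanup. If it's still heavy, the extra mass belongs to the protein itself.
4. Ask your collaborators for the exact construct, buffer and labelling. If this was an NMR sample, uniform ¹⁵N adds about 200 Da, and leftover tag residues can add a few hundred. Neither would explain the humps, but both change your target mass.

If the peaks stay broad, dialyse overnight against 500 mM ammonium acetate, since RNA-binding surfaces cling to phosphate and sulfate. Check A260/A280 as well. Much above 0.7 suggests bound nucleic acid fragments, unless the domain lacks tryptophan, and calls for a high-salt wash or heparin column before desalting again.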